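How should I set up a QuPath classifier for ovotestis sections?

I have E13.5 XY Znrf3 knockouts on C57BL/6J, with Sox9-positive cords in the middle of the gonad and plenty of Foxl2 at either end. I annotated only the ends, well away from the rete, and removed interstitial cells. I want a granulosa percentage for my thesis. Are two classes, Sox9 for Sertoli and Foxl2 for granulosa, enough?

Best answer: You need a Pax8 channel first. Losing Znrf3 greatly expands the supporting-like cells and gives them ovarian gene expression, so your classifier would call many of them granulosa. They normally sit by the rete, but in this mutant Pax8 expression reaches the very ends you annotated.

Repeat the stain with Foxl2, Sox9, Pax8 and Nr5a1, and make separate annotations for the two ends, the middle and the mesonephric edge. The setting that matters most is the Pax8 threshold. Base it on your negative control, using the bright mesonephric tubules only to show that the antibody worked. A high threshold misses the Pax8-low cells that carry the most Foxl2.

Split Foxl2-positive nuclei into possible supporting-like cells (Pax8-positive), mixed cells (Sox9-positive without Pax8) and granulosa candidates (neither marker). Express candidates as a percentage of gonadal somatic cells, and show the figure for all Foxl2-positive, Sox9-negative nuclei alongside.

Say in your thesis that these classes haven't been validated. Precursors can slip through, and Pax8 occurs in other cells too, so firm proportions require single-cell RNA-seq.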